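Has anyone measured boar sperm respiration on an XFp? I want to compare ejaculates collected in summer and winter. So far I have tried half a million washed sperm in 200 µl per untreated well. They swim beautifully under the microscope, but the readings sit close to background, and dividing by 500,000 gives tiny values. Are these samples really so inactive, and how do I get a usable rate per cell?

Your sperm may be fine. The machine measures within a 2 µl chamber, so it sees only about 5,000 of your 500,000 swimmers. You have too few contributing cells, and you are dividing by a hundred times too many.

Increase the concentration first. About eight million per 200 µl works for unattached mouse sperm. It is not an established load for boars, so test a range, perhaps two to twelve million. You need not tether them just for fear of hypoxia, since even a dense suspension can regain its oxygen between measurements.

Allow 12 minutes to equilibrate, then set mixing, waiting and measuring to two, one and three minutes. Skip two cycles and average the next four. Inspect the raw oxygen trace, and accept a load only if it rebounds fully and untreated rates stay level. Otherwise, extend mixing or use fewer cells.

When the run ends, resuspend each well and count 10 µl. Divide the rate by (sperm per µl × 2 µl), so a count of 30,000/µl means dividing by 60,000. Check for clumps sinking, which would push your estimate too high.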